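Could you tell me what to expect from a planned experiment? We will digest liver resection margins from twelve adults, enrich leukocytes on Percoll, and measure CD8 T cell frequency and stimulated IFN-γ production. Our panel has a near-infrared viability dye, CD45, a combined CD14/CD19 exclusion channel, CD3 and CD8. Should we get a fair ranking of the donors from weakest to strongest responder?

One marker in your panel decides which cells are thrown away, and it earned that job in blood. Move to another tissue and lineages that nobody checked may share it. In inflamed mouse skin, for example, cells bearing a neutrophil marker can also display several macrophage markers, so macrophages get credit for their work.

Your equivalent is CD14. Genuine liver CD8 T cells can carry it, apparently picked up from myeloid cells, and they are particularly good cytokine producers. You would discard them as monocytes. The loss may be around a tenth of CD8 cells, approaching half in some donors, so both readouts could be low and the ranking shuffled.

Some labs find few such cells, so check yours. Move CD14 to a separate channel, block Fc receptors, and select T cells by scatter, strict singlets and CD3. Then measure the CD14-positive fraction, f, in freshly stained CD8 cells against a fluorescence-minus-one control. If p and q are the responding proportions with and without CD14, dumping understates the response by f(p − q). Rank your donors on the full response, fp + (1 − f)q.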